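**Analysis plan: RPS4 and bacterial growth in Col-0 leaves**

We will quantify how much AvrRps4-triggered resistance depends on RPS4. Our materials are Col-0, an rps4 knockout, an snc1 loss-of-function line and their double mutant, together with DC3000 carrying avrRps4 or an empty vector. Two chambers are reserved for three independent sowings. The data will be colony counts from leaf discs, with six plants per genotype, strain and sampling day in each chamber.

**Primary condition.** The main estimate will come from plants grown and infected at 24°C, with a parallel set at 22°C. Using only the customary 22°C could yield an estimate near zero, because SNC1 and other defenses can stand in for RPS4 there. At 24°C, we expect a fully susceptible knockout and a resistant wild type. We will avoid 28°C, which disables wild-type resistance as well.

**Standardization.** Leaf-height loggers will document actual temperatures. Both chambers will provide eight-hour days, 90–140 µmol photons/m²/s and 70% humidity. At four weeks, every genotype will be infiltrated with each strain at 5×10⁴ CFU/mL and sampled on days 0, 2 and 4.

**Calculation.** For each genotype, day and temperature, protection P will equal the mean log10 count for empty vector less that for avrRps4. The nonredundant contribution of RPS4 will be P(Col-0) − P(rps4). We will require any difference to recur across sowings.

**Decision rules.** Similar, substantial P in those two genotypes will trigger a slightly warmer retest before any claim of redundancy. Absent protection in Col-0 will prompt checks for overheating or technical failure. Depressed empty-vector growth in a mutant will be read as increased basal defense.

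**Source of compensation.** All four genotypes will be compared at both temperatures. If SNC1 contributes, the double mutant should be less protected than rps4 at 22°C, although probably not fully susceptible. That outcome would neither show direct recognition of AvrRps4 by SNC1 nor exclude a role for RPS4B.

**Limits and reporting.** The chosen window derives from one laboratory, and outside findings are inconsistent, so the paired temperatures will serve as our local verification. Every estimate will carry its accession and temperature. A null will be described as no detectable requirement under that condition.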